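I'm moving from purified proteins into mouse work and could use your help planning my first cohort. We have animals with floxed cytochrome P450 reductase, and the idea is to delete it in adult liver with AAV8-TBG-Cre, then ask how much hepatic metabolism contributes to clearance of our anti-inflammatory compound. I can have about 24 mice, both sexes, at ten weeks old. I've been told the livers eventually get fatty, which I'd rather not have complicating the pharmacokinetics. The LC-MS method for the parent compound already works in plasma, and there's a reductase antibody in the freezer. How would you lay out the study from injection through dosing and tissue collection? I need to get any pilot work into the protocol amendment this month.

I'd use six mice to find the earliest time when reductase is depleted and the liver is still lean, then eighteen for pharmacokinetics. Two to three weeks after injection is my starting estimate.

- For the pilot, give four mice 1 to 2 × 10^11 genome copies of AAV8-TBG-Cre intravenously, collecting one per sex on days 10 and 21. Give two controls AAV8-TBG-null.
- Blot liver microsomes and measure NADPH-cytochrome c reduction, aiming for about 90% loss, since protein outlasts the gene. Check fat by Oil Red O and injury by plasma ALT.
- Randomize the remainder within sex to Cre or matched control vector, nine each. That can reveal a large clearance change, but probably not sex differences.
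- At the chosen time, dose intravenously, around 1 mg/kg if tolerated, because oral dosing confounds clearance with first-pass extraction. Take 15 to 20 µl blood at 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours, first confirming your LC-MS handles those volumes.
- Weigh, freeze and fix liver from every mouse to verify depletion and fat, keeping kidney and intestine as specificity controls.

The fractional drop in clearance estimates the hepatic P450 contribution, leaving routes such as direct glucuronidation uncounted. Write a vector dose range, a one-to-four-week window and replacements for failed injections into the amendment.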